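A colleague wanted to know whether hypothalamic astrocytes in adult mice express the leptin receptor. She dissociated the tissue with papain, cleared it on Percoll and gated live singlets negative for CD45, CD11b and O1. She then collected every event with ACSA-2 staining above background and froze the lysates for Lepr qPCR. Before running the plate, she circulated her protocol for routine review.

These lysates cannot assign Lepr to astrocytes. Her gate includes ACSA-2-intermediate events, which can supply neuronal and endothelial RNA despite all her exclusions. Even when neurons die, their fragments can pass as live singlets. She should sort again, distinguish high from intermediate events with help from their different scatter profiles, and collect only the high population. Because the evidence is limited and comes from whole brain, she should first compare Snap25 and Pecam1 in strict, broad and unsorted hypothalamic samples, tightening the gate until both are very low.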